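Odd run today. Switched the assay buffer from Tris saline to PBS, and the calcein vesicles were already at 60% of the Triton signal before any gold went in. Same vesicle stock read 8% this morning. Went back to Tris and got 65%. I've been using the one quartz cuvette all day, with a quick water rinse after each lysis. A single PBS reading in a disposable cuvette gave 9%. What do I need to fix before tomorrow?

It's almost certainly Triton carried over in the quartz cuvette. A quick rinse leaves enough to permeabilise vesicles, and your 9% in the disposable indicates that both the PBS and the stock are fine.

Rinse the cuvette several times with water, then ethanol, then about ten times with ultrapure water, including any cap or stir bar. Check it by watching fresh vesicles for ten minutes, which should stay near 8%. If the signal climbs, soak it in 1 to 2% Hellmanex for 30 minutes and rinse thoroughly.

Tomorrow, do the full rinse after every lysis or use a fresh disposable per sample, reading its Triton value in that same cuvette. Repeat anything measured in the quartz after today's first lysis.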